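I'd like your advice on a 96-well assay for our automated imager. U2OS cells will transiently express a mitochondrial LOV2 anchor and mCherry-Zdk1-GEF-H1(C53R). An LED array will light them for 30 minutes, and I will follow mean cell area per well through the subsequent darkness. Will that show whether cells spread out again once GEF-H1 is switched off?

Track individual cells, because well averages will include cells whose GEF-H1 never switches off. Start with the NTOM20-CCL-moxBFP-CCL-LOV2 anchor, but expect even that to recapture cargo in only about half of cells after such long exposure. Image mCherry before, during and about half an hour after illumination. Keep cells whose cytosolic signal rises and then falls toward baseline as their mitochondria regain fluorescence. A cell that stays small without recapture says nothing about reversibility. Measure respreading in the retained cells only, and report the exclusions for each well.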